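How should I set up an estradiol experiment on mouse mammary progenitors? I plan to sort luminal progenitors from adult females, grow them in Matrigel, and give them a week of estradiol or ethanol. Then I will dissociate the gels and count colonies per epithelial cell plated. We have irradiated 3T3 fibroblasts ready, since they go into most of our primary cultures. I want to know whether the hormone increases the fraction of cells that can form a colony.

Make those fibroblasts a variable. In Matrigel cultures of normal human breast luminal progenitors, feeders alone nearly double colony-forming frequency and leave estradiol only a small further gain. In denser gels without them, estradiol gives about twofold. That pattern is known for human cells, and results differ between labs, so check it in your mice.

Borrow the human conditions as a trial. Put 50,000 briefly precultured, sorted progenitors on 50 µL of phenol red-free, growth factor-reduced Matrigel per well of a 96-well plate, with or without 200,000 feeders. Grow for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract, then seven in phenol red-free SF7 with vehicle or 10 nM estradiol. Use feeders in all the final colony assays.

As a first attempt at a gene readout, give spare gels 48 hours in estrogen-depleted medium, treat, and measure Pgr, Greb1, H19 and Esr1 at 24 hours and perhaps day seven. Flat Pgr and Tff1 alone shouldn't disqualify a culture.

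If feeders lift your vehicle baseline and shrink the fold change, run the main experiment in dense gels without them.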